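A marker declared specific after a narrow search may pick out other populations when used more widely, inflating the count of its target.

The mouse line Aldh1l1-CreERT2 is used to delete genes in astrocytes, support cells of the brain. It also acts in Schwann cells around tongue nerves, which share the marker, so effects arising there can be misassigned.

Similarly, a PCR band taken to identify the crop fungus Verticillium dahliae can also come from Gibellulopsis nigrescens, which resembles it and infects the same plants. The reason is unknown, but the pattern of overcalling is the same.

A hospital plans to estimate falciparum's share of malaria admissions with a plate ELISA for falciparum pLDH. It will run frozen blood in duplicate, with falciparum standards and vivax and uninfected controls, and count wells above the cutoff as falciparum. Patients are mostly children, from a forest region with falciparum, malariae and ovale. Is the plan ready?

One antibody will name infections from species that its controls never challenge it with, so any shared binding would pass unnoticed.

| Identifier | Intended target | Possible extras |
|---|---|---|
| Aldh1l1 driver | Astrocytes | Schwann cells |
| PCR band | V. dahliae | G. nigrescens |
| pLDH antibody | Falciparum | Malariae, ovale |

Falciparum's share could come out too high. On the Bioline P.f/P.f/P.v rapid test, both extra species can give the falciparum pLDH line alone, a pattern that should be coded "malaria positive, species unresolved". Laboratories disagree even about that product, so for this ELISA the problem is only suspected.

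Before starting, run PCR-confirmed single-species malariae and ovale samples at clinical densities. Calculate specificity for each, because pooling with vivax can hide a failure. Until that check is passed, record positive wells as unresolved malaria, and admit them to the falciparum total only after species PCR or expert microscopy.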